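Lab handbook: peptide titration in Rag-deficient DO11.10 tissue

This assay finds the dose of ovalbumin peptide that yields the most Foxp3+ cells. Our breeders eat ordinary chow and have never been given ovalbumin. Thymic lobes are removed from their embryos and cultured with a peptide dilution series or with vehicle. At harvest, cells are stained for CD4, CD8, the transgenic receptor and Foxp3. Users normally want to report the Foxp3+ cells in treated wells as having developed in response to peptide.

Existing Tregs are a concern in this strain when the sample comes from the intestine. There, mice never given ovalbumin can have higher Foxp3+ percentages than wild type, despite very few splenic Tregs. Those cells depend partly on diet and mimic thymic Tregs by Helios, Neuropilin-1 and demethylation. Labs differ in whether they see them, so anyone doing gut work should check untreated mice for each tissue and diet.

This assay uses fetal thymus. The lobes contain no gut-conditioned T cells and lack a selecting agonist until you add one. The usual near-zero baseline is appropriate, so proceed with the standard titration.

1. Distribute lobes from each litter across all doses. This keeps differences in developmental age from being mistaken for dose effects.

2. Give every well the same medium, solvent concentration and culture time. Peptide should be the only variable, and the vehicle wells are a sufficient baseline.

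3. Stain an adult wild-type thymus alongside the cultures. It shows that Foxp3 staining worked when experimental wells are negative.

4. Gate on live single cells, then on receptor-positive CD4 single-positive thymocytes. Set the Foxp3 boundary once and apply it throughout, so that doses remain comparable.

5. Confirm that vehicle wells are essentially negative. If they are not, look first for peptide carryover, dead-cell staining or a genotyping error. Rag-sufficient animals can make thymic Tregs using endogenous receptor chains.

6. Record Foxp3+ cells per lobe as well as their percentage. Agonist peptide also deletes thymocytes, which can raise the percentage without adding Tregs.

7. Plot both measures against dose and repeat with independent litters to check reproducibility. Choose the dose with the highest consistent count, and report the increase over vehicle as peptide-induced Treg development.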